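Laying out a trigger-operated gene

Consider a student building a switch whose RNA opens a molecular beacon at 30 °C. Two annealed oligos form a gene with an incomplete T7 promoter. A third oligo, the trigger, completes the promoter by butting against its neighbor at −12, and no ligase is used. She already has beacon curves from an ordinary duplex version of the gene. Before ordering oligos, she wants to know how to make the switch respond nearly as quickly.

The decisive choice is which strand the trigger completes. It is natural to think that either will do, or that the strand being copied must stay whole. In fact, a template-strand break at −12 is well tolerated, whereas a non-template break cuts the rate to around half. Weaker polymerase binding may be responsible, but this is unproven.

She should therefore order the non-template strand as one piece, comprising an upstream docking arm, the promoter and the transcribed region. The template oligo should cover the transcribed region and the promoter through −12, ending there at its 3′ end. The trigger provides the remaining template bases and pairs firmly with the arm. She should add at least one trigger per gene. The opposite layout is useful only when a delay is wanted.

These expectations rest on few constructs, and a template nick may still carry a small cost. She can check by running both layouts, her duplex and trigger-free controls with equal DNA and one enzyme mix. Early slopes are the measure to compare, because fast and slow switches look identical once every beacon is open.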